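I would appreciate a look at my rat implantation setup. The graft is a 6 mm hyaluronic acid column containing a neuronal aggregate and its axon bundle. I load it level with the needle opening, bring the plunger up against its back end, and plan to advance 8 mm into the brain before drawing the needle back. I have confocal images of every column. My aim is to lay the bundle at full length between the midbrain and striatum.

With its front exposed and the plunger behind it, your column takes the load from tissue entering the needle. It can shorten before you reach the target.

Give the needle a breakaway sheath made from thin, sterile tubing with a heat-sealed end, cut three times parallel to the shaft. At 8 mm, lock the needle and lift the sheath with forceps to rupture the seal. Now back both out over an independently held plunger.

How often compaction occurs is unmeasured, so check several grafts immediately after implantation against your confocal images.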